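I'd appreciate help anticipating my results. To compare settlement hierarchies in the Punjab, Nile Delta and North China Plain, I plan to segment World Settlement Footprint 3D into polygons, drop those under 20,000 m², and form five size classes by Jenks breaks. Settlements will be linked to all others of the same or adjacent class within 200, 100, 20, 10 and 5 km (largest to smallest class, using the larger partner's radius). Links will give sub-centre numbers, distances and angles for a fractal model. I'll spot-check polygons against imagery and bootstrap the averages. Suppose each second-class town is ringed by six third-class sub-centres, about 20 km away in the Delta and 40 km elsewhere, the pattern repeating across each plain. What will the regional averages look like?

I'll start with which radius applies. A link between second and third classes uses the larger partner's 100 km, and every qualifying settlement gets linked. Since the pattern repeats, each town will collect its own six sub-centres plus those of its neighbours. To avoid that, the next ring would have to lie beyond 100 km, which these spacings don't allow.

How big is the excess? I'll assume a hexagonal lattice. At 20 km spacing, each site occupies about 350 km², so a search circle of 31,400 km² holds about 90 sites. Roughly 60–80 are third-class, depending on whether towns share sub-centres. At 40 km spacing, I get about 12–18.

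Distances suffer too. Points spread across a disc average two thirds of its radius from the centre, so the means will approach 67 km whatever the true spacing. I also wonder about edges, since the Delta is small enough for many circles to reach sea or desert. That could perhaps halve its counts and shorten its distances, but it won't restore six. Neither spot-checks nor bootstrapping would expose the linking error.

So I expect, roughly, several dozen sub-centres per town in the Delta and 12–18 elsewhere, with mean distances around 55–65 km everywhere. Angles between successive links will average about 5–10° and 20–30° respectively, instead of 60°. The real twofold spacing difference will largely vanish and reappear as a false difference in branching. Before fitting the fractal model, I'd assign sub-centres to their nearest higher-class centre, allowing shared ties, and check that this recovers six, 60°, and 20 or 40 km on a synthetic lattice.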